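Is a freshly passaged cell a normal cell? For several hours after replating, MC3T3-E1 bone precursors turn on a stress signal, Xbp1 splicing, without any drug. Tension in the spreading membrane may be responsible. An experiment run that afternoon starts from a raised baseline.

Mouse gut organoids are passaged by breaking them apart. A little interferon gamma given immediately reduces how many regrow, though the same dose is tolerated 90 minutes later, for unknown reasons. In each system, passaging changes how cells meet the next treatment.

Exercise.

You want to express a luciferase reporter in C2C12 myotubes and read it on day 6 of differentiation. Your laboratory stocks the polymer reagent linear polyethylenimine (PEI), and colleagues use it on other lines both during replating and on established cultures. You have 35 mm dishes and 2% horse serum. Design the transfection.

Solution. Combining delivery with passaging would put a second challenge on cells still reacting to the first, which tends to lower their performance. Replating matches the bone-cell case, and polymer arrives as the cytokine does. With another polymer, GenJet, suspension transfection impairs C2C12 fusion and expression, possibly through such stress. PEI may do the same, making an active reporter appear weak.

Rather than guess a recovery time, leave the monolayer intact, borrowing the GenJet schedule. Seed 300,000 myoblasts and grow them to about 95% confluence. Cover them with just 200 µL serum-free DMEM and add 2 µg complexed DNA in another 200 µL. After 20 minutes add 2 mL growth medium, and start differentiation 3.5 hours later. Titrate PEI separately, and test the suspicion by comparing myotube formation against suspension-transfected and untransfected dishes.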